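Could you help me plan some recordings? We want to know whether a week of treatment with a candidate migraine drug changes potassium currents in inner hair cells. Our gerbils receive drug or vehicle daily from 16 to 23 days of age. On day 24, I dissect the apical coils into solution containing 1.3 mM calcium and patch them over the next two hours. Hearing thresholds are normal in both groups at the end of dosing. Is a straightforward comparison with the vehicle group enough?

Yes, your vehicle animals are the right control, and your solution is suitable.

A week-long experiment needs more care when the week is spent in a dish. There, millimolar calcium closes most resting transducer channels, and post-hearing cells lose fast BK current by about day 5 while regaining the immature inward rectifier I_K1. Buffering the culture medium to about 40 µM calcium helps retain BK. Your cells spend the week inside hearing animals, with their bundles in natural endolymph. Two hours in the bath is too short for that regression, so proceed as you would for any acute preparation.

1. Have someone code the animals, and alternate the groups across recording sessions so that drift in the rig affects both equally.
2. Use the same apical region, temperature and solutions throughout. Note capacitance and series resistance, and set exclusion limits beforehand, because nanoampere currents can produce substantial voltage errors.
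3. Hold at −84 mV and apply depolarising steps. Read BK current near −25 mV, 0.7–1 ms after the onset, before the slower channels contribute much.
4. Read the same trace at about 160 ms and subtract the early value. This gives the delayed rectifier.
5. Step to −124 mV and subtract the steady inward current from its peak. The deactivating part is the KCNQ4 current.
6. Average each component within each animal, then compare drug with vehicle and report the differences with confidence intervals. Also show currents divided by capacitance if cell sizes differ.

Your vehicle cells should have a large, fast outward current and a deactivating inward current. If the treated cells differ, you can attribute that to treatment in the usual way, although this design will not tell you whether the drug acts directly on the channels. You do not need HEDTA or a set of cultured controls.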